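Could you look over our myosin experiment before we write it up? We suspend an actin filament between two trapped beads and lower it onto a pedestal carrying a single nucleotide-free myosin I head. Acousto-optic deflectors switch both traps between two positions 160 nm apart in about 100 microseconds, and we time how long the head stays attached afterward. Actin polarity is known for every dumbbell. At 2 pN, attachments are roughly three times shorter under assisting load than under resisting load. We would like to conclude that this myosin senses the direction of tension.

The detail that matters is the 100-microsecond switch. Your traps move at over 1 mm/s, which can load an attached head at thousands of piconewtons per second. Comparing lifetimes at 2 pN assumes that the bond is unaffected by how it got there. Abrupt loading can speed release in one direction and create an asymmetry that vanishes under gentle loading. Neither extra events nor dropping the shortest ones would undo that.

Repeat the measurement with slow ramps on the same preparation.

1. Park both traps and sweep the pedestal back and forth along the actin at a nominal 5–6 pN/s. Both traps resist the motion, so use their combined stiffness. A total of 0.05 pN/nm calls for 110 nm/s.
2. Accept only attachments that start at zero net load, rejecting any rebinding before the dumbbell has relaxed.
3. Record each rupture force, and fit a line to the preceding 200 ms of force. These slopes give the actual loading rate r(F), which compliant linkages reduce and make force dependent.
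4. For each direction, compute the detachment rate k(F) = r(F)p(F)/S(F), where p is the probability density of rupture forces and S is the fraction still attached at F.
5. Bootstrap confidence intervals, and compare the two force distributions with a Kolmogorov–Smirnov test.
6. Confirm that the ramps detect a known directional bond. Compare low-force rates with unloaded fluorescence lifetimes too, allowing for any residual vertical load.
7. Overlay the ramp and switching rates, separately for assisting and resisting loads.

If the protocols agree, your existing data and conclusion stand. If they differ, report the asymmetry as protocol dependent and lengthen the switching time to investigate.

This effect has been shown for only one dynein fragment, and the loading spike is a proposed cause with no known safe limit. The overlay will tell you whether your myosin is affected.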